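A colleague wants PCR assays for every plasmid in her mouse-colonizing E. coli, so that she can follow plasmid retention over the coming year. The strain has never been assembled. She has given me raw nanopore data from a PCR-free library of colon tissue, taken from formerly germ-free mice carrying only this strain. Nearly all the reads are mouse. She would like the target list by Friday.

Her assays can only be as good as my plasmid list. If I assemble whatever fails to map to mouse, leftover repeats may close into convincing circles, and she could spend a year tracking mouse DNA. I need positive evidence that each read is bacterial. Dam adenine methylation supplies it, since mice lack it and calling it needs no bacterial reference.

I'll rebasecall with a 6-methyladenine model, keeping the MM and ML tags, and set aside reads matching mouse nuclear or mitochondrial DNA as negative controls. At each read's Dam sites, I'll count probabilities over 0.8 as M and under 0.2 as U. I'll assemble unmapped reads with M + U of at least three and M/(M + U) of at least 0.5. Those are provisional cutoffs, so I'll check that hardly any mouse reads pass.

A circle gets primers only if it is Dam-methylated and doesn't match mouse repeats. Small or site-poor plasmids could miss my filter, so I'll also search the rejects and test candidates by PCR, with germ-free mouse DNA as a control.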